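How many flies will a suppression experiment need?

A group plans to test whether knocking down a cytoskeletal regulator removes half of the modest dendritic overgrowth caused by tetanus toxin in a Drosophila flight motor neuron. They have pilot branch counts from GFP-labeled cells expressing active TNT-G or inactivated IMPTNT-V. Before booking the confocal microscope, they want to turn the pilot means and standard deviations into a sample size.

Branch counts from IMPTNT-V cells can include a small effect of that construct, possibly from residual toxin activity. The pilot difference therefore need not equal the full overgrowth.

Let T, I and R be the dendritic means for active toxin, inactivated toxin and reporter alone. Removing half the overgrowth gives a target difference of d = (T − R)/2. For 80% power at a two-sided 5% level, with standard deviation s, each group needs roughly n = 16s²/d² flies.

The pilot supplies only T − I, which equals (T − R) − (I − R). If the control shifts a fraction f as far as the active toxin, using this difference multiplies d by 1 − f and n by 1/(1 − f)². Supposing f were a quarter, the group would plan nearly 80% too many flies.

They should rerun the pilot with background-matched, reporter-only flies alongside both lines, estimate all three differences with confidence intervals, and calculate d from T − R. They cannot borrow a value of f, because the evidence covers just one cell type.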